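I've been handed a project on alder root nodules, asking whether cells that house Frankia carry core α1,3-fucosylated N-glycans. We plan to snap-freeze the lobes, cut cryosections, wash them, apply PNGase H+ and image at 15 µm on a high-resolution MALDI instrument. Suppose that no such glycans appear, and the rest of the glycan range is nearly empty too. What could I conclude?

The obvious objection is that core α1,3-fucose blocks enzymatic release, but that applies to PNGase F, and our PNGase H+ can release these glycans. My difficulty is that I'd be arguing from absence after a preparation that does nothing to secure the target. Loose molecules can drain away during washing, and those left in a dried specimen may be beyond reach. Either looks just like their never having been there.

Living plant cells make N-glycans, so an almost empty range would point to the method. Soybean nodules cut frozen can give just such a blank, probably from loss of glycoproteins or lack of access to them. The cause hasn't been tested, labs don't all find the same thing, and alder may differ. Even so, I couldn't claim that infected cells lack this modification.

To get an interpretable answer, I should make formalin fixation and paraffin embedding my default. I'll put intact lobes in 10% formalin for 24 hours, embed them and take 7 µm sections. Dewaxed slides will get 30 minutes of steam in citraconic buffer near pH 3 and be dried as they are. Skipping the usual water exchange keeps them close to the enzyme's optimum of pH 2.6. I'll first compare a fixed lobe with a frozen one. Only when other N-glycans show clearly in the infected cells will I give any weight to missing fucosylated ones.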